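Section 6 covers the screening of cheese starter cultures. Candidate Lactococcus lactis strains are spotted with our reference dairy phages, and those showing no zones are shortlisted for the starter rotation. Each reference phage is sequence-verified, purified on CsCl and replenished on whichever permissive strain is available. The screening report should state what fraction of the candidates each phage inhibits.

1. Grow each plaque-purified phage on at least two permissive strains and label the stocks separately. The producing strain can shift spot range severalfold, even from roughly 10% to 70%.
2. Do this even when restriction-modification annotations match. Neither that match, identical phage genomes nor CsCl purification ensures equal ranges.
3. Spot the stocks together at equal titre in triplicate. Evidence across species is thin, so measure the shift locally.
4. Report each stock's range, because one narrow result forecasts another poorly.
5. Plate dilutions of positives, because clearing can occur without replication.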